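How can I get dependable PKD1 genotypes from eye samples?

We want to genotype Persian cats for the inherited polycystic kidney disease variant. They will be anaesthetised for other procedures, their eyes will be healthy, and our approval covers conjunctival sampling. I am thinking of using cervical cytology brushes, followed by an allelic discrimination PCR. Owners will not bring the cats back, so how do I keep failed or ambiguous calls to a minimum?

Collect with a small flocked swab, specifically the Copan FLOQSwab, in place of the brush. In anaesthetised cats with healthy eyes, that swab gives about five to six times more amplifiable host DNA on average. Picking the brush for its stiffness can therefore cost you most of your potential template.

That matters because a genotype call needs enough copies of both alleles. With very little template, a reaction can fail, or one allele can drop out and make a heterozygous cat look clear.

Freeze the swabs dry at −20 °C, then extract with the Maxwell 16 Buccal Swab LEV kit and elute in 50 µL. Run a qPCR for albumin or another single-copy gene on each extract. The swab does not improve yield in every cat, and cats can differ by around seven cycles, so do not assume that every tube contains enough.

Buy the flocked swabs, genotype in duplicate alongside known controls, and report calls only from extracts that meet your assay's validated minimum input.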